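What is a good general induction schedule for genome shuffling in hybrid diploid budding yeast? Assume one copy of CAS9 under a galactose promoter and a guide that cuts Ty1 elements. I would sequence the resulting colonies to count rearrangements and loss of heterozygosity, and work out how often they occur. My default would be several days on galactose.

Hours are enough. In the system you describe, several days of induction kill almost everything, and the colonies that do grow have usually lost CAS9. They average only about three alterations, which is also roughly what a short exposure delivers with most cells still alive. Nor can you get a rate from the long treatment, because you don't know how much of it each lineage spent being cut. For both your clones and your rate, use liquid 2% galactose for 2 or 4 hours, followed by glucose plates.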